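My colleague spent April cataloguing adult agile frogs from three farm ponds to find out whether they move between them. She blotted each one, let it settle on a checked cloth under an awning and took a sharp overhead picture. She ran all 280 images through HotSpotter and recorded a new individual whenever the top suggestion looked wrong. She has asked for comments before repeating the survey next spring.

Have a helper hold each rinsed frog briefly under shallow, clean water, back upwards, easing the hind legs backwards by the ankles. The legs should stay slightly bent and untwisted, with their markings uncovered. This displays the same pattern at every capture, including parts that a settled frog tucks away. The water suppresses gloss and the small shadows of muscles and skin bumps. Those shadows persist under an awning and can be matched as though they were spots.

Replace the cloth with a plain tub, since even faint background patterns can attract matches. Keep the shade, use no flash and shoot square to the back through still water.

Some of April's new individuals may be missed recaptures, which could conceal movement between ponds. Recheck at least ten candidates per image, and look at whether the matched features fall on cloth or shadow. The loss from sitting poses has not been measured directly, and the underwater procedure needs confirming outdoors, so check where verified recaptures rank in the full catalogue.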